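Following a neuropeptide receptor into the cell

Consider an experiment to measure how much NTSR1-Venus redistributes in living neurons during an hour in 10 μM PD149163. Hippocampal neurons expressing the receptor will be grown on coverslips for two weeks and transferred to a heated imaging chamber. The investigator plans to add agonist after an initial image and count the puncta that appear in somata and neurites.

The preparation determines whether this simple design needs additions. In acute midbrain slices, the tagged receptor is partly in internal puncta before stimulation, and these are easily misread as a response. Slice workers therefore judge each slice against its starting count and try recovery in the antagonist SR48692.

The neurons here are hippocampal cultures. Their resting fluorescence is diffuse, and agonist internalizes the receptor plainly without pretreatment. An antagonist step would only add handling and a compound to wash away, so the standard procedure applies.

Let the coverslip equilibrate in warm imaging solution, and select healthy neurons whose signal does not saturate the detector. Acquire the initial stack, add PD149163, and image the same cells every 15 minutes. Treat sister coverslips with vehicle on the same schedule. Keep illumination low, and use identical detection thresholds for all images. Repeat with independent culture preparations, since cells sharing a coverslip are not independent replicates.

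Plot puncta per cell against time, and report the increase over vehicle as agonist-induced internalization.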